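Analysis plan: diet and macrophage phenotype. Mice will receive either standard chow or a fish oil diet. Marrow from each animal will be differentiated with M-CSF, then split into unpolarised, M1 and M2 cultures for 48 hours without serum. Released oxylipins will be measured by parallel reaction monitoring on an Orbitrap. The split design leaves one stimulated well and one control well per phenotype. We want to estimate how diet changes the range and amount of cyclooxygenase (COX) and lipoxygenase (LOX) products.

The stimulus will be ready-made, sterile-filtered Staphylococcus aureus-conditioned medium from a single batch. The customary ionophore A23187 (2.5 µM, 15 minutes) can trigger these cells weakly, giving substantially less COX and 5-, 12- and 15-LOX output. High mass resolution cannot compensate for products that barely form.

Cells in six-well plates will receive 1.5 mL PBS with 1 mM calcium chloride and 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. Controls will receive 1% uninoculated broth. Supernatants will go into 3 mL ice-cold methanol with deuterated standards and stand at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction.

Induction will be calculated for each product class as the protein-normalised stimulated amount divided by its control. Diets will be compared within phenotype, stratified by sex.

Support for this stimulus is limited and varies between laboratories, so a pilot will check induction, viability and a cell-free stimulus blank. Weak induction or cell loss will prompt titration of dose and duration.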